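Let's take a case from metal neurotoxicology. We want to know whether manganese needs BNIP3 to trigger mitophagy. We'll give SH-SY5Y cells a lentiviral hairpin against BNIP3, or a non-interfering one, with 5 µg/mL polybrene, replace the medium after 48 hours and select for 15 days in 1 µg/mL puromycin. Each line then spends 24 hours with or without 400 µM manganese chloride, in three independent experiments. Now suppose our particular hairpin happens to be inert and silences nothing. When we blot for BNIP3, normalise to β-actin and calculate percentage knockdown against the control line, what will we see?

Consider what your two populations go through. Both meet polybrene and virus for 48 hours, integrate a vector, express a hairpin and spend 15 days in puromycin. The survivors are then plated and given manganese or ordinary medium. If the BNIP3 hairpin silences nothing, the cells have had essentially the same experience in both lines.

Transduction and selection could themselves shift BNIP3, since it responds to cellular stress. To produce apparent knockdown, though, that shift would have to differ between the lines. Your control has undergone the same treatment, so a shared change cancels: if both fell to 70% of the parental level, their ratio would still be one. The acute response to virus and polybrene should also have subsided after two weeks, and resistant cells inactivate puromycin. A severe bottleneck could leave unrepresentative survivors, but that is unlikely to matter in reasonably transduced pools, and nothing here suggests one.

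During the final day, manganese can stabilise HIF-1α and raise BNIP3, while mitochondrial turnover and toxicity may also affect how much remains at harvest. Both lines should respond alike. You would only manufacture a substantial difference by comparing unlike conditions, such as untreated BNIP3-hairpin cells against manganese-treated controls. Likewise, any effect of manganese on actin should be shared within each matched comparison.

You should therefore see similar BNIP3/β-actin ratios in the two lines and approximately 0% knockdown, both with and without manganese. Calculate it as 100 × (1 − hairpin ratio/control ratio) within each treatment. Individual blots may scatter by roughly 10 to 20 percentage points either way, including negative values, and somewhat more if the basal band is faint. Manganese will probably strengthen the band in both lines. The blot would correctly tell you that the hairpin has failed, and you would need a working one before judging whether mitophagy requires BNIP3.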